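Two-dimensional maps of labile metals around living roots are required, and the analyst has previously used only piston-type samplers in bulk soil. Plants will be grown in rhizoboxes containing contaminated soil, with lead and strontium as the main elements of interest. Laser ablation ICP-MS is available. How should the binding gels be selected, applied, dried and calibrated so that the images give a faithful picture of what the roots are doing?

Use thin, fine-particle gels, since ordinary Chelex beads blur images. SPR-IDA suits Pb but retains Sr poorly against calcium. For Sr, try finely ground TK100 on replicate roots, first testing uniformity and capacity in matching porewater. Keep Pb on SPR-IDA, because TK100 releases protons that may free sorbed Pb, mimicking or masking root acidification. The effect on images is uncertain, so compare both gels on unplanted soil and check pH beneath them.

- Grow roots against a removable plate, with boxes tilted about 30° and moisture constant.
- Photograph the roots, then apply the gel behind a 10 µm polycarbonate membrane, excluding bubbles. Start with 24 hours, shortening if capacity is approached.
- Rinse, mark orientation and vacuum-dry on a membrane backing to limit shrinkage.
- Ablate lines with a 50 to 100 µm spot, normalising to carbon-13.
- Calibrate against identically dried gels of known loading, verified by digestion.

Report flux rather than porewater concentration. Include blanks, unplanted soil and replicate plants, because poor contact mimics root depletion.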